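Plain water in a leaf extraction can let about half the arogenate, an acid-sensitive metabolite, turn into phenylalanine. The resulting peak is convincing, yet overstates what an arogenate-rich leaf contained. In general, a signal may include material that the preparation itself created by an unplanned reaction.

**Exercise**

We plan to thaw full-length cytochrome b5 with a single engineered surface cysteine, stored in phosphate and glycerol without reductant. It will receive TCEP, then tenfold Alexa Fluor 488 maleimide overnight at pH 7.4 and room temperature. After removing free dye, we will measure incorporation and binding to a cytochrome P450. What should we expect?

**Solution**

The protein sits for many hours with a reagent assumed to do one thing. Under such conditions even a slow second reaction contributes, and a measurement of totals hides it.

Dye on amines is the counterpart of phenylalanine made during extraction, and absorbance is the peak that cannot tell origins apart. Expect fluorescent protein and quite possibly a good binding curve, but with dye on lysines and the amino terminus. Incorporation will overstate cysteine labeling.

The analogy cannot tell us how much cysteine is available. Some b5 variants form disulfide dimers, and these can survive TCEP, for reasons unknown. Before adding dye, run untreated and reduced aliquots on a nonreducing gel. Start with 10 mM DTT for 30 minutes and adjust until the dimer is essentially gone. Desalt the reduced batch well, then label straight away with fivefold dye for two hours. Look for about one dye per protein, and confirm by tryptic peptide mapping that it sits on the cysteine.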